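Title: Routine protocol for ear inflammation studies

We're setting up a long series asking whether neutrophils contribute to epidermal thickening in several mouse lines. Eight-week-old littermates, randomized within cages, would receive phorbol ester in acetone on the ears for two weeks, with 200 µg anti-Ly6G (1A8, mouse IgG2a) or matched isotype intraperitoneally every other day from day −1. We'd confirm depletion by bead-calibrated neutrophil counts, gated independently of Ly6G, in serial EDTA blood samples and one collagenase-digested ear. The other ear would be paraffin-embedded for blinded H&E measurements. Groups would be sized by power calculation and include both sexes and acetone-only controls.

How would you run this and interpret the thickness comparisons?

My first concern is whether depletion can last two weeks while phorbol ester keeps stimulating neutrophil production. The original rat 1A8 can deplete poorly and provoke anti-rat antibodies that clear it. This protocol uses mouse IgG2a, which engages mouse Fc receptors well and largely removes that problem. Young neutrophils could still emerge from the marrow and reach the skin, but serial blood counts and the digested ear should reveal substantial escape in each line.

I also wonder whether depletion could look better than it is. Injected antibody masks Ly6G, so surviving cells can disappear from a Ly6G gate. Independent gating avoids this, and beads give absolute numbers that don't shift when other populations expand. What could still mislead me if depletion were perfect? Thickening reflects the whole inflammatory response, and I am counting just one cell type. Any other population could fall or rise unnoticed. I cannot work out from principle which would, but a rise in blood and skin monocytes has been observed experimentally with murinized 1A8, though the evidence is limited. Its usual size and its effect on thickness are uncertain. Still, those cells could stand in for missing neutrophils or shift thickness independently, so both a null and a positive result would be in doubt.

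I would count monocytes per microliter of blood and per ear in the samples already planned, comparing depleted mice with inflamed isotype controls. With clearly stable monocytes and sustained depletion, I would take the blinded thickness comparison as a test of the neutrophil contribution. With a rise, I would withhold that conclusion until it was reproduced using rat 1A8, checked for adequate ear depletion and unchanged monocytes.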